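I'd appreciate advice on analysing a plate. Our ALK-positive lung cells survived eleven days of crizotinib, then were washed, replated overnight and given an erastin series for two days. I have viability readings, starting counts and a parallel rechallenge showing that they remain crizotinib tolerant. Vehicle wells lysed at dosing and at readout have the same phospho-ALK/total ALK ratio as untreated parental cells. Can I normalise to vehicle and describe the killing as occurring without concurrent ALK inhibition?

Yes, use the standard analysis. Washed cells mislead when the kinase stays suppressed in fresh medium, which compromises the controls and turns the second drug into a combination. Your vehicle wells had parental levels of ALK phosphorylation at both ends of the assay, so that does not apply.

Subtract the medium blank, divide each erastin reading by the mean of its matching vehicle wells, and fit the dose-response curve. Report the IC50 with uncertainty across independent replicates, and use your starting counts to distinguish cell loss from slowed growth. Your proposed wording is justified.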